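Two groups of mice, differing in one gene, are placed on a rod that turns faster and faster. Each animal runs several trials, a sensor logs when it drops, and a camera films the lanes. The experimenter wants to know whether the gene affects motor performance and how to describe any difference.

Record the time of the first passive rotation, the rotation count and the fall time in every trial. An outpaced mouse can cling and ride around, so total time T equals walking time W, up to that first full revolution, plus remaining time R. Without a rotation, R = 0.

Subtracting group means gives ΔT = ΔW + ΔR.

Stopping at the first rotation discards ΔR, possibly the entire phenotype. Timing only falls invites calling ΔR poor coordination. Estimate both terms: shorter walking fits impaired coordination, whereas shorter remaining time with fewer rotations suggests less ability or motivation to hold on.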